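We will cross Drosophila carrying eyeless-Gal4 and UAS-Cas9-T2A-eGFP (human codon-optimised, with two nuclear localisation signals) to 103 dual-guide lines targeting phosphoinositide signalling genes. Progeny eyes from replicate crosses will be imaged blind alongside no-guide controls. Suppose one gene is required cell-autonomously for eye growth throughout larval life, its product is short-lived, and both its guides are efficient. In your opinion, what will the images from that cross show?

Eyeless-Gal4 drives Cas9 early in the developing eye, and two efficient guides should disrupt both gene copies in many cells while much growth still lies ahead. The short-lived product will then disappear quickly. Could attached eGFP hinder Cas9? T2A separates most of the two proteins during translation, and Cas9 generally tolerates fluorescent fusions anyway, so a small unseparated fraction will not prevent editing. Mutant cells will contribute little tissue, although cells that escape editing or retain functional alleles may partly compensate. The images should show eyes clearly smaller than the no-guide controls across replicate crosses, possibly rough or misshapen, with severity varying between flies because editing is mosaic.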